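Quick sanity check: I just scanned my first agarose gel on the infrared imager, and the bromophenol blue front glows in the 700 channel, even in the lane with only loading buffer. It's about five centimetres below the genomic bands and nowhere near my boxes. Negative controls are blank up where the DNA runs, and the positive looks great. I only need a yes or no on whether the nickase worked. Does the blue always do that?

Yes, bromophenol blue normally fluoresces in the 700 channel, and five centimetres away it won't affect your boxes. With blank negatives and a good positive, the nickase worked, assuming one of those negatives omitted only the nickase. There's no need to rerun it. If you'd like a cleaner image next time, use an Orange G loading buffer.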